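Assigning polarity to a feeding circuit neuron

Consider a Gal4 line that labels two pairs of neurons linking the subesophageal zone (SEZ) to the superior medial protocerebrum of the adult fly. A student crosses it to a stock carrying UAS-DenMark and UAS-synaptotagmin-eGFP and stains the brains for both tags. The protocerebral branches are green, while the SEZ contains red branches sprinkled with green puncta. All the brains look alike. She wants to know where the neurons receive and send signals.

It is tempting to infer a dendrite with local output, but this reporter can produce aberrant green SEZ staining, apparently without Gal4. Neither a clean driver nor agreement among brains excludes it, because all the animals share the reporter. The evidence is qualitative and comes from one laboratory, so each stock needs testing.

The essential step is to cross the same stock to flies lacking Gal4, then stain and image the offspring beside the experimental brains at identical settings. Omitting the primary antibody cannot reveal unwanted GFP expression.

Next, map the neurons separately with a membrane marker. In each region, accept only puncta that follow those branches in single optical sections and clearly exceed the range seen at that location in controls. Real terminals can coexist with background, and blank controls remove the concern. Resolve ambiguous signal with tagged Bruchpilot-short and its own driverless control.

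Meanwhile, the student should write that the labeling suggests SEZ input and protocerebral output, and that the SEZ puncta were not interpreted as output because the reporter can label this region aberrantly.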